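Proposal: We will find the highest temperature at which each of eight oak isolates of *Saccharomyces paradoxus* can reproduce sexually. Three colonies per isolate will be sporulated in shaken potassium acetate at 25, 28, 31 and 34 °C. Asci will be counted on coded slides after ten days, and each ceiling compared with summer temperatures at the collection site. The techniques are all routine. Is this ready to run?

Review: You are seeking the boundary of what an organism can do while keeping it in only one way. Procedures that agree in mild conditions can disagree sharply near a boundary, so the point of failure may say as much about the procedure as about the organism.

Here every ceiling comes from a shaken culture. If that method gives out early, you will set the ceilings too low, and may conclude that summer heat prevents sex in isolates that are capable of it.

There is a specific reason to suspect this. In two close relatives, the upper temperature limit for sporulation depends on the culture method. The *S. cerevisiae* strain SK1 sporulates abundantly on acetate agar at 37 °C but barely at all in liquid, and *S. uvarum* can show a similar gap at 30 °C. The cause is unknown and the evidence covers few strains, so your species needs its own check.

Before the survey, pilot both methods at 25, 31 and 34 °C. For plates, grow three colonies per isolate overnight in 5 mL YPD each, resuspend each pellet in 450 µL water, and spread 150 µL on 1% potassium acetate, 0.1% yeast extract, 0.05% glucose and 2% agar. After ten days, count at least 200 cells twice, recording four-spored asci separately. Use whichever method gives more tetrads in the heat for the whole series, and name it beside every ceiling you report.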